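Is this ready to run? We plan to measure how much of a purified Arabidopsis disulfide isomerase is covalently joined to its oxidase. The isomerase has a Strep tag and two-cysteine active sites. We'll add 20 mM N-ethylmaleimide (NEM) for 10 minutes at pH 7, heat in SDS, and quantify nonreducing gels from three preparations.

Your bond shares its surroundings with something able to destroy it. Unless that reaction is really stopped, you measure what preparation leaves behind. Even a normally stable trifluoromethyl group can become an acid while crystals grow in wet solvent.

Your candidate is the second, resolving cysteine. In the human isomerase it apparently remains buried during NEM treatment, then opens the link upon unfolding, regardless of dose or time. For your protein that's only a suspicion, but it would make covalent binding look scarce.

Treat your value as a lower bound and add two checks. Measure the co-purified partners' ratio on a reducing gel. Then change each resolving cysteine to alanine separately, and process those complexes alongside wild type. A large gain in linkage would implicate that cysteine, provided that the band migrates like the wild-type complex.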